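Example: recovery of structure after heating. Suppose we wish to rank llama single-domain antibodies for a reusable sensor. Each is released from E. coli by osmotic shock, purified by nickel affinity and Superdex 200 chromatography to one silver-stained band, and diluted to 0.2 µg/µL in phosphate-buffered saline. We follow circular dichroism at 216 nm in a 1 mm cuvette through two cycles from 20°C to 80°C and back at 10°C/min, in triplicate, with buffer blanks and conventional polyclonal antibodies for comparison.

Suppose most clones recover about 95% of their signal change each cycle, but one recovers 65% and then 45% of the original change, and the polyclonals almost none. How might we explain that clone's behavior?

I notice first that 45 divided by 65 is about 0.7, so this clone loses roughly a third of its remaining folded signal on each cycle. That looks like a repeated competition between refolding and an irreversible process.

If I were wrongly blaming the clone, what would the blanks and triplicates have missed? They would all miss something in the preparation itself. But circular dichroism reports on bulk protein, so a contaminant would have to supply about a third of the signal change. That is hard to reconcile with affinity purification, size exclusion and one silver-stained band, especially when identically prepared clones recover 95%. A same-sized subpopulation, perhaps lacking its disulfide, could hide in that band. However, periplasmic expression favours disulfide formation, and a fragile fraction removed by the first heating should leave survivors that recover well. I would then expect about 65% followed by 62%, so the further fall to 45% argues against this.

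I also wonder whether cooling at 10°C per minute outruns slow refolding, for example through proline isomerisation. That could contribute, but a purely reversible delay should give about the same recovery each time, because every heating unfolds the protein again. The cumulative loss points to lasting damage.

My best explanation is therefore that this clone really does refold less reliably, with about 30 to 35% becoming aggregated or trapped in a misfolded state per cycle. Its sequence probably exposes sticky segments when unfolded, perhaps in the binding loops, producing a milder version of the irreversible aggregation seen in the multidomain polyclonals. Chemical damage seems less likely in so few minutes of heat. Size exclusion after heating, or better recovery at lower concentration, would distinguish aggregation from misfolding of individual molecules. I would rank this clone below the others for a sensor regenerated by heat.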